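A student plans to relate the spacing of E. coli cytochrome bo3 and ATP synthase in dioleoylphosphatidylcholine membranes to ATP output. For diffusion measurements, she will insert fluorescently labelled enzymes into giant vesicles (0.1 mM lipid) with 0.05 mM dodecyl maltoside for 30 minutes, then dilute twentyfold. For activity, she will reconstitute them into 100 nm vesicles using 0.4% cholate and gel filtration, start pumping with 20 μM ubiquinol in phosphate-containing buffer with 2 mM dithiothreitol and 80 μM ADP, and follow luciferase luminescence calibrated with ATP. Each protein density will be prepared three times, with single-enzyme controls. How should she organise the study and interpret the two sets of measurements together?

I would organise this as two parallel density series, using the same labelled enzyme stocks, lipid and temperature. The giant vesicles show whether the enzymes diffuse independently or associate, and the small vesicles show how ATP output depends on loading.

Residual dodecyl maltoside could conceivably alter the enzymes or make the giant vesicles leak protons. However, 0.05 mM is already below its critical micelle concentration of roughly 0.17 mM, and dilution leaves 2.5 μM, mostly in the water. Roughly one detergent molecule per hundred lipids should remain in the membrane, too little to change mobility much. A proton leak would hardly matter there, because the diffusion measurement needs no gradient. ATP is measured in the other preparation, from which gel filtration readily removes cholate.

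The inference from density to spacing needs more care. A 100 nm vesicle has roughly 31,000 nm² of membrane, so adding enzymes both shortens their separation and increases the pumps serving one lumen. At one or two copies per vesicle, many vesicles also lack a correctly oriented pair. That occupancy effect fades with several copies of each, but a rate that rises with density would not alone establish local proton transfer along the membrane.

She can proceed with both preparations as planned. She should measure incorporated protein per lipid, vary synthase loading at fixed oxidase loading and vice versa, and report initial ATP rates per synthase after subtracting the pre-quinol background. The single-enzyme controls and an uncoupler should show essentially no quinol-driven synthesis. If the giant vesicles show independent diffusion, as I would expect, she can calculate average spacing in the small vesicles from their own protein density and plot activity against it, stating copy numbers alongside. If the enzymes move together, that calculation would overestimate their separation.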